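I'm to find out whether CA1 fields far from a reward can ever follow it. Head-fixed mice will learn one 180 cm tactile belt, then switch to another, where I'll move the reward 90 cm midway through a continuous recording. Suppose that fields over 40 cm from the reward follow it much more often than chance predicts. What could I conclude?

Misidentifying cells across days isn't a concern, since both blocks come from one recording.

These animals will, however, bring earlier learning to the test, and whatever carries over can be mistaken for a response to present conditions. On a second belt, CA1 can become mostly goal-referenced and stay so after matched training. Labs disagree about this, so anyone crediting novelty should check by retesting after equal laps.

But am I crediting anything? My question is only whether such fields can exist. History may well make them commoner, yet a field that follows the reward because of past training still follows it. The answer would be yes under either explanation.

I'll run it as planned, with about 100 laps on each side of the move, and count shifts of at least 75 cm as goal-referenced. A clear excess over chance would show that distant fields can follow the reward.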